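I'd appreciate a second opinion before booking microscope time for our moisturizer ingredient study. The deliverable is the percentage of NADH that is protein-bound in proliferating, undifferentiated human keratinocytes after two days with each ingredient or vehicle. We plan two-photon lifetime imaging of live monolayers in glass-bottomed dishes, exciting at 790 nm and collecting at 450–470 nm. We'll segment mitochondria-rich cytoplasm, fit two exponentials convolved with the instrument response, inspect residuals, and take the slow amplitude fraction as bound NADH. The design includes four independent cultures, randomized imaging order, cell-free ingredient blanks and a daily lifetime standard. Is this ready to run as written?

The deliverable depends on the slow photons coming from bound NADH, so I want to know what else could supply them. Fluorescent ingredients should mostly show up in your blanks, glass contributes little, and second harmonic light would fall at 395 nm, outside your filter. Flavins are excited at 790 nm but emit mostly beyond your window. NADPH is spectrally indistinguishable, though that is the usual limitation and is handled by reporting NAD(P)H.

That leaves the cells themselves. Keratin fluoresces in the blue under two-photon excitation, with a nanosecond decay that a two-exponential fit would largely absorb into the slow component. Using undifferentiated cells avoids cornified material, but they are still rich in keratins 5 and 14. Those filaments run through the perinuclear cytoplasm among the mitochondria, so segmentation won't exclude them. Your wavelength probably makes this worse, because NADH excitation has fallen considerably by 790 nm while keratin remains excitable.

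Would your checks reveal it? The blanks contain no keratin, the standard tests only the instrument, and overlapping lifetimes can leave excellent residuals. Nor would it necessarily cancel against vehicle, since two days with an ingredient could change keratin content and mimic a metabolic shift. I think upward bias in the bound fraction is likely, although I can't predict its size.

I would therefore book a short pilot before the full study, with two changes. Move excitation to about 740 nm to favor NADH. Then image vehicle and treated cells before and after detergent extraction and washing, which removes most NAD(P)H while leaving keratin filaments, to estimate the background within your masks. If that signal is small and similar across treatments, proceed and report the bound NAD(P)H amplitude fraction. If it is substantial, the slow fraction cannot be reported as percent bound NADH. As written, the study isn't ready.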